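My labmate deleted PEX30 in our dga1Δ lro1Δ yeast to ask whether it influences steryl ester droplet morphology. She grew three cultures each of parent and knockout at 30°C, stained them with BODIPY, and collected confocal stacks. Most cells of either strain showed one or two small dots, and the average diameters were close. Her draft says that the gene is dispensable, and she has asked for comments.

The conclusion is premature, because a seipin knockout could have looked much the same. This background stores too little at 30°C to display assembly defects reliably, and imaging more of those cells will not cure that.

She should repeat the experiment with a 24-hour incubation at 37°C, which increases steryl ester. Roughly two thirds of parental cells should then hold three or more droplets.

Parent, knockout and a matched sei1Δ control should each be started in triplicate at OD600 0.1 in inositol-free synthetic medium with 2% glucose, at 200 rpm, alongside 30°C flasks. Once she has confirmed viable, stationary cultures, she can stain as before, size around 1,500 droplets per strain, and tally at least 100 cells, counting blanks. Histograms with 0.05 µm bins should replace the averages, which conceal simultaneous shrinkage and enlargement.

If the parent responds to warming, sei1Δ is clearly disturbed and her knockout still matches the parent, she can report no detectable defect under these conditions. Stronger wording is unwarranted, since other genes need not behave like seipin.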